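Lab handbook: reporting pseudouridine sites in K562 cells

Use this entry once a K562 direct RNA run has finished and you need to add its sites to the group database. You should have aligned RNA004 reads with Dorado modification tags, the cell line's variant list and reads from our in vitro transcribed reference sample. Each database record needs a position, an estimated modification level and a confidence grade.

These data arise as RNA passes through a pore and Dorado infers bases and modifications from the current. Unlike RNA002, RNA004 usually yields a U call at pseudouridine, with the modification reported separately.

1. Never require U-to-C mismatch. Fully modified sites can show almost none.
2. Remove variants and leave C calls out of the modified count, because they may reflect genotype or mismapping.
3. Require 20 reference-matching reads classified as modified or canonical, since smaller counts are noisy.
4. Take their modified fraction and subtract the identically processed reference sample's rate for the same centred 9-mer, because false calls depend on context. Keep and rank sites reaching 20%.
5. Grade sites uncertain for thin coverage, low complexity, another candidate within five bases, or high mismatch with little Dorado signal. These are hard to interpret.
6. Award high confidence only with independent support, such as K562 chemical mapping, because replicates can repeat errors.
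7. Check important sites with matched modified and unmodified oligonucleotides, since other groups' results are mixed and this may not hold in every context.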